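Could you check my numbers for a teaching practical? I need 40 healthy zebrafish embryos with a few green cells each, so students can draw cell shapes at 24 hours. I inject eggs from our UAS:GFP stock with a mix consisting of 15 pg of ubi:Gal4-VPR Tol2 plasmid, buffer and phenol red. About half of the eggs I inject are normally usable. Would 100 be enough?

Survival after Gal4-VPR injection depends on how broadly and persistently the protein is expressed. With a ubiquitous promoter and Tol2 transposase, your dose would kill nearly all embryos by day five, and a different driver would be needed. Your mix contains no transposase, so expression should be brief and patchy, which suits drawing single cells at 24 hours. Keep your construct and calculate as usual. Dividing 40 by 0.5 gives 80 eggs, so 100 provides a reasonable margin. Inject the day before class and pick out healthy green embryos that morning.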